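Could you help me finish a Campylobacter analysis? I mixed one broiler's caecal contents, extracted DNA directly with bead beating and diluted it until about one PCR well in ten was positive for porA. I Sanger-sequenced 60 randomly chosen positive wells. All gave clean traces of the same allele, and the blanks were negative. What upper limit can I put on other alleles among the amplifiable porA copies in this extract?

You can use the standard binomial limit. Identical results are deceptive when they come from colony picks, since abundant types may grow without being represented among the colonies chosen. Your DNA came straight from the contents, and dilution distributed its molecules into wells at random. Colony selection never entered the process, so you need no plate sweep.

First, confirm that all 60 traces cover the full region used to define the allele. Next, count each well as one observation. At your dilution, about 95% of positive wells should have started with a single copy, so that is a reasonable approximation.

Then solve (1 − p)^60 = 0.05, which gives p = 1 − 0.05^(1/60), or 4.9%.

Report that one allele was found in all 60 wells and that other alleles together make up less than about 5% of amplifiable porA copies, with 95% confidence. You can call it the dominant allele among those copies. Keep the word "allele", because several strains can share one.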